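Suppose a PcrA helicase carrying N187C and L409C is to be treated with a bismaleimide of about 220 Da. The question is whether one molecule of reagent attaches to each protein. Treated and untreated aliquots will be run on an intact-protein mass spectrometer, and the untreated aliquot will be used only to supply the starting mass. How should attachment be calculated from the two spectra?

Most people would subtract the untreated mass from the treated mass, and here that works. These cysteines can spontaneously form a disulfide that locks the helicase on, so activity comparisons need a dithiothreitol titration beside crosslinked enzyme. This reference, however, supplies only a mass.

Call the reduced mass M. Untreated protein weighs M, or M − 2 Da with the disulfide. Attaching n linkers gives M + 220n, so the difference is 220n or 220n + 2. Two daltons cannot conceal 220. Subtract as planned, and read a gain near 220 Da as one attached linker.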